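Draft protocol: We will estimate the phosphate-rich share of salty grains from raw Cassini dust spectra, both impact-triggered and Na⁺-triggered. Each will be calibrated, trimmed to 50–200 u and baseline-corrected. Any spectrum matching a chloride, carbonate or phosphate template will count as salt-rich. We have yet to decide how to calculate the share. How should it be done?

Comments: Mixing acquisition modes ahead of a classifier can bias a census, if one mode erases something that only certain members need for admission. With standard Cassini criteria, triggering on Na⁺ removes a defining line, probably costing phosphate-rich grains their place while clusters preserve the other salts. That is the reason for comparing only impact-triggered spectra under those criteria.

Your classifier, however, sees only 50–200 u. Sodium, at 23 u, contributes to no decision, and phosphate peaks alone earn membership. Both modes supply the same window, so ordinary pooling is appropriate.

1. Run the three templates on spectra from both modes.
2. Count all salt-rich spectra, N, including the k phosphate-rich ones.
3. Report p = k/N with standard error √[p(1−p)/N], or an exact binomial interval if k is small.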